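Does adding more of something always put more of it to work? In simulations, small aromatic molecules are packed around a protein to coax its pockets open. At high concentration they can stack on each other, even when they carry like charges, leaving fewer free to probe the protein.

In cell culture, an ethanolic plant extract can make intestinal cells leak at modest doses yet seem harmless at the highest, possibly because the damaging ingredients precipitate. In each case, the amount added is a poor guide to the effect at the top of the range.

Exercise.

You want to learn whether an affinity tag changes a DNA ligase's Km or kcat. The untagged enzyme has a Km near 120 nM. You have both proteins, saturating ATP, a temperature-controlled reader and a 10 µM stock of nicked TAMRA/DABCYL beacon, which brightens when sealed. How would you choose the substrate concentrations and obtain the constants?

Solution. Saturating the enzyme means concentrating the molecule that reports the answer. Materials that interact with themselves can respond less as they become more abundant. Like the probes and the extract, the beacon might be least informative at its highest dose. Depressed rates there should pull both fitted constants down, and could obscure a difference between the proteins. Only the pattern is shared, since the proposed cause here, quenching between beacons, is untested.

Design around the readout's ceiling. For one such beacon this is about 300 nM, above which fluorescence lags without any apparent slowing of ligation. Run 11, 22, 45, 75, 110, 150, 190 and 225 nM in triplicate with about 1 nM enzyme, accepting that kcat will be extrapolated. Add diagnostic wells at 300, 600 and 1,200 nM. Convert slopes using the difference between sealed and nicked calibration slopes, and fit only concentrations safely below any lag. Check a downturn by gel with quencher-free substrate before adding an inhibition term.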